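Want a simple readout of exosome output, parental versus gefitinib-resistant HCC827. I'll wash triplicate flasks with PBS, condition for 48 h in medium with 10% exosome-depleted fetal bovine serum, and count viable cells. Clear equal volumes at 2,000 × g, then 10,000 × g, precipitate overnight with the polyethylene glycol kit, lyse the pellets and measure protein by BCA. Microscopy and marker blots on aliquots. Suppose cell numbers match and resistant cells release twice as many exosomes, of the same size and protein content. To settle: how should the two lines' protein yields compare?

Twice the exosomes should mean twice the exosomal protein, but BCA measures everything in the pellet, so I need to know what fraction is vesicles. Depleting serum of exosomes leaves much of its protein behind. Polyethylene glycol precipitates by reducing solubility, so it also brings down lipoproteins, alpha-2-macroglobulin, immunoglobulins and some albumin. Neither clearing spin removes these.

As a rough estimate, 10 mL of medium with 10% serum holds 30 to 40 mg of protein. If just 1% precipitates or stays trapped in the pellet, I get 300 to 400 µg. The exosomes from one flask over 48 hours probably contribute roughly 1 to 10 µg. Taking 300 µg of background and 5 µg of parental exosomes, I would be comparing 305 with 310 µg, a difference smaller than the variation in draining the pellets. Even for a 1.8-fold result, parental exosomal protein would have to be four times the background, which is implausible here.

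I can't count on the other steps to rescue this. The PBS wash comes before I add fresh serum, and equal volumes give both lines the same background. Microscopy and marker blots can confirm that vesicles are present without showing that they account for much of the protein.

I therefore expect the two protein yields to be about equal, with a ratio near 1, despite the real doubling in release. I would process unconditioned complete medium alongside to reveal the background, though subtracting it would leave a noisy remainder. To measure output, I would condition in serum-free medium if both lines stay viable, purify by size exclusion, and count particles per viable cell against a medium blank. If serum must stay, a human-specific CD63 or CD81 capture assay on equal volumes is a simpler readout that should show the difference.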